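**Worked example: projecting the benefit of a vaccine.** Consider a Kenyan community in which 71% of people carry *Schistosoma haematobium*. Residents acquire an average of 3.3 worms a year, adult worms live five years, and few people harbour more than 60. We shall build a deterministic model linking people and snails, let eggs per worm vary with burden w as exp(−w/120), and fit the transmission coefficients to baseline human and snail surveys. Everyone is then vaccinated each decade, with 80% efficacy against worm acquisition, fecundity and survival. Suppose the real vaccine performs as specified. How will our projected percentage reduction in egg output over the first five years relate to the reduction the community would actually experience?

Start with the baseline burden. Acquiring 3.3 worms a year, each living five years, gives a mean of about 16.5 worms per person.

The crowding constant of 120 is assumed, so we should check how much rests on it. As vaccination thins the worms, the survivors lay more eggs each, offsetting some of the benefit. At the mean burden, eggs per worm are exp(−16.5/120), or 87% of the uncrowded rate, so removing crowding entirely raises them by only about 15%. Heavily infected people contribute disproportionately to egg output, but even at 60 worms the largest possible rebound is about 65%.

Now compare that with the vaccine. Fecundity falls to one fifth. Taking the survival effect as shortening worm life from five years to one, and with acquisition also cut to one fifth, the burden declines towards 4% of baseline and averages roughly 23% over the first five years. Ignoring crowding, egg output therefore averages 0.2 × 0.23, or about 4.6% of baseline, a reduction of roughly 95%.

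Applying the full 15% rebound raises residual output to about 5.3%. Applying the 65% rebound to everyone, a generous allowance, gives about 7.6%. Even halving the constant to 60 would leave only about 6% at the mean burden. The rebound acts on such a small remainder that it moves the reduction by just a few percentage points at most.

Fewer infected snails will lower acquisition further, but this also adds little, because most remaining eggs in this period come from worms already present at vaccination. The result thus depends mainly on the vaccine's direct effects, which we have supposed to be as specified.

Our projection should closely match the community's experience, with both showing a reduction in egg output of roughly 95% over the first five years.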